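Anyone validating a fluorescent gene reporter would assume that perfect overlap with antibody staining is good news. But a reporter can retain a scrap of the native protein, which the antibody then binds. The two signals coincide even in the wrong cells, because both come from one molecule.

Similarly, a network taught to unmix dyes from computer-summed signals can excel on fresh sums yet miss a component in a real mixture. It probably depends on fine spectral differences that only the sums preserve. Each validation here recycles the thing that needed testing.

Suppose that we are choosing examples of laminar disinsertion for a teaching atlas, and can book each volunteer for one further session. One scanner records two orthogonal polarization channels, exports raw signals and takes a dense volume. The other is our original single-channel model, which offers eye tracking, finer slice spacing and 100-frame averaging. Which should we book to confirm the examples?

Returning to the original model is like staining the reporter with that antibody, and finer slices are like more summed signals. All retain the dependence on one polarization component. Where birefringent sclera alters the light, intact tissue can appear as a dark band that survives averaging and shows on multiple B-scans and en face. The atlas could end up teaching an artifact from an especially crisp picture.

Book the two-channel scanner. Unlike the reporter, which needs a separate marker, the gap can be tested within a single acquisition, provided that the channels are combined correctly.

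1. Balance the reference powers and acquire the volume.
2. Find the candidate gap in |E1 + E2|², which imitates conventional OCT.
3. Open the same slice in the polarization-independent image, |E1|² + |E2|², and compare the en face pair too.
4. Use the example only if the gap persists and shadowing is excluded.
5. Caption any untested example as a suspected defect, with birefringence artifact not excluded.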